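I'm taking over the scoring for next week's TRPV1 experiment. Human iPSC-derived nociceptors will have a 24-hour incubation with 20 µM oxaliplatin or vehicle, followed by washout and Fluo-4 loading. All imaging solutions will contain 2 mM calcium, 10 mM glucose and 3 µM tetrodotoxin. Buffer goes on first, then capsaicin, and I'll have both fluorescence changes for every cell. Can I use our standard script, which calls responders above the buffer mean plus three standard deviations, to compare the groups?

The dose and duration make me stop for a moment. After a day in 20 µM oxaliplatin, some nociceptors of this kind can give real calcium responses to the buffer addition. When they do, the script mistakes biology for background, sets its threshold too high, and skips any capsaicin responses under it. That is when I would put a calibrated ceiling on the threshold and account for buffer responders on their own.

But our imaging solutions all contain 3 µM tetrodotoxin. That concentration abolishes those buffer responses, and it spares TRPV1 responses, which are what I'm measuring. I don't need to know what sets off the buffer responses to rely on that. With the blocker present in both groups throughout recording, the buffer step will estimate noise, just as the script assumes, and a ceiling would have nothing to correct.

I'll give the movies my routine look for focus drift and cell movement. Then I'll run the script unchanged, using each well's buffer mean plus three standard deviations, and compare the percentages of capsaicin responders.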